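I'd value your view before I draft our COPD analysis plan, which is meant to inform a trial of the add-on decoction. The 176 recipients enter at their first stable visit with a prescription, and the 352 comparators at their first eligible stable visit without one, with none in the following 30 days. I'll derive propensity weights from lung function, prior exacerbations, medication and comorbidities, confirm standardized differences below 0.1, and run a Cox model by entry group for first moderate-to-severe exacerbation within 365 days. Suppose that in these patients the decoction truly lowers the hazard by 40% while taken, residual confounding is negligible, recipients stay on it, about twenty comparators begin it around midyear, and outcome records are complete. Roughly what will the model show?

Analysis by entry group comes from randomised trials, where groups are comparable, follow-up starts at an equivalent moment and outcomes are captured equally. It approximates the effect of taking a treatment only if most people stay in their starting group. Your stable entry visits, complete records and negligible residual confounding supply the first set of conditions, so the main question is switching.

Your twenty late starters will be counted as untreated while benefiting from the decoction. However, they are under 6% of comparators and are exposed for about half the year, which is roughly 3% of comparator time. A 40% reduction over that share lowers the comparator hazard by a little over 1%, moving the ratio from 0.60 to about 0.61. Anyone who starts after a first exacerbation has already left the risk set. To push the ratio to 0.70, about a third of comparator time would need to be treated.

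The 30-day rule also uses future information to define comparators. It could distort their early risk if many patients were excluded because an exacerbation prompted a prescription. With such a short window and initiation apparently uncommon, I would expect little effect, and a day-30 landmark applied to both groups would check it.

You should see a hazard ratio of about 0.6. If roughly half the comparators exacerbate, a rough 95% interval would be 0.45 to 0.82, depending on the spread of the weights. Keep the planned model with robust variance, and describe it as the effect of starting the decoction at entry, which here is nearly the same as its effect while taken.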